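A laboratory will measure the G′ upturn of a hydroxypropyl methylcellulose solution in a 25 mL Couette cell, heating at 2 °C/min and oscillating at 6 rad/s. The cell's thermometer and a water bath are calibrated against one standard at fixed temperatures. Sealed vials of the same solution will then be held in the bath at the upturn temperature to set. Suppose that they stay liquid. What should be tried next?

Model answer: Miscalibration is the natural suspect, but both devices share a standard.

That agreement, however, holds at rest, and one measurement is made during heating. A correct thermometer can still be out of step with a changing sample, in either direction. If the cell's sensor warms later than the solution, the recorded onset is too cool, so the bath is set too low and a usable formulation might be discarded.

Such low readings can occur with poly(N-isopropylacrylamide) in cup-and-bob fixtures, plausibly from a trailing sensor. They aren't found consistently across laboratories, so this polymer and cell need their own test. Repeat the ramp on fresh solution at 1, 0.5 and 0.2 °C/min, note which way the onset moves, and adopt the value at which it levels off. A thermocouple in the liquid should read above the display if the sensor trails.

The corrected upturn could still represent association short of a gel. Locate the temperature where isothermal sweeps give the same tan δ at all frequencies, and retry the vials just above it.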